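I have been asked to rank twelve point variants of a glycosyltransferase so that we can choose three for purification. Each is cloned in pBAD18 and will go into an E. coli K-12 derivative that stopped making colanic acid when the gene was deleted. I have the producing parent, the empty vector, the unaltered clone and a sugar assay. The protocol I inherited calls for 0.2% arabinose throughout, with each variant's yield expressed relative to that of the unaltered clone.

First I need to see whether the unaltered clone rescues without arabinose, and whether inducing it harms the parent. Leakage from a multicopy plasmid can supply enough enzyme, while an excess can push polysaccharide down to mutant levels. At 0.2%, my reference could look dead, making the whole ranking meaningless.

I will prepare four strains: parent and deletion, each with empty vector or the unaltered clone. Starters get no arabinose. The assay medium gets no glucose, which would repress the leakage I may need.

I will split each strain between zero and 0.2% arabinose, adding 0.0002%, 0.002% and 0.02% as trial doses, although low doses can induce cells unevenly. I will record growth curves, harvest at comparable growth phases and divide polysaccharide by cell density. That division alone would not correct a long lag.

At each dose, percent rescue is 100 × (C − M)/(W − M), where C is the deletion with the clone, and M and W are the empty-vector deletion and parent at that dose.

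Reproducible rescue at zero counts even if induction erases it. Wherever the clone lowers the parent's yield or slows its growth relative to empty vector, failed rescue tells me nothing. If rescue is partial and the parent is unharmed, I will raise the dose. If nothing works, I will try a single copy under the native promoter.

Then I can rank the variants at the lowest dose giving nearly parental yield and normal growth with the unaltered clone. I will also check a second phenotype if one is available, allowing that it may need a different dose.

The evidence for this kind of suppression comes from one gene in one strain, and the mechanism is unknown. Our enzyme may well need induction, so both conditions stay in the pilot.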